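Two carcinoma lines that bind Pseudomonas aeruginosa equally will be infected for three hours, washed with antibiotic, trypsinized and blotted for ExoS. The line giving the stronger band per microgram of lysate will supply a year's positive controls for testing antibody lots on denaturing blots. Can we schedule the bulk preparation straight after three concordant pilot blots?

This resembles comparisons in which a pooled signal is credited to one source, and is exaggerated by the others. In infected cells, trypsin spares both injected effector and effector from internalized bacteria, so a line with greater uptake can be mistaken for one that receives more by injection.

That error requires a conclusion about how the protein arrived, and your proposal draws none. Internal bacteria may well supply some of the band, but their ExoS tests an antibody on a denaturing blot just as well. The total is the quantity you need.

Go ahead with that schedule. Load equal protein in the pilots, keep exposures below saturation, and choose the line with the consistently stronger band. Prepare the bulk batch under the same conditions, and freeze it in single-use aliquots.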